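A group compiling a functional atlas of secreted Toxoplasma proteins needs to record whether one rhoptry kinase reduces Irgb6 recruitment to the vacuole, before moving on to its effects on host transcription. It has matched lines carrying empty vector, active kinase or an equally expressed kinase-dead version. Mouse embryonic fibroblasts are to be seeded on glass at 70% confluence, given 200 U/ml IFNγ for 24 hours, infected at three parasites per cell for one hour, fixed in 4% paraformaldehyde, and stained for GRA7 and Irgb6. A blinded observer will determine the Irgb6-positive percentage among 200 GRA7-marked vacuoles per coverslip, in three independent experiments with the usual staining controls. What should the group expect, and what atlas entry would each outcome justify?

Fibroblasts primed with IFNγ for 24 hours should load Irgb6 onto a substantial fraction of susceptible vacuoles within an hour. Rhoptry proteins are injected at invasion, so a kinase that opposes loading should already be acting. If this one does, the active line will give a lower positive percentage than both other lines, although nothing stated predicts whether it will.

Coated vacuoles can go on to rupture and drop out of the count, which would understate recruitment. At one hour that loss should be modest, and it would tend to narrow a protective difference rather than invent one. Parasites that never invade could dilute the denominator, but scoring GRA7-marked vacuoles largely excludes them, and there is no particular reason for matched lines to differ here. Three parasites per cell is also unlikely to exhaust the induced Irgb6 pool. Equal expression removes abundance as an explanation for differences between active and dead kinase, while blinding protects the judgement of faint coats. The size of that induced pool raises the opposite question, however: would partial inhibition show when Irgb6 is so plentiful? Each parasite delivers a limited amount of kinase, and strong priming might supply more Irgb6 than it can counter. The scoring compounds this risk, because a thinned coat and a full coat both count as positive. Neither problem is certain to occur, but more replicates would expose neither.

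The group should first dilute IFNγ serially, using empty-vector parasites, until loading is barely detectable. It should then compare the three lines at the lowest reliable dose, another on the rising part of the curve, and 200 U/ml. Irgb6 intensity should be measured at fixed, unsaturated exposure on vacuoles chosen by GRA7.

Reduced loading with active kinase alone earns an entry of kinase-dependent inhibition at those doses, while equal reductions with both versions suggest that catalysis is unnecessary. A persuasive negative requires unchanged intensities across the responsive range. Similar percentages at 200 U/ml alone leave the effect on recruitment unresolved.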